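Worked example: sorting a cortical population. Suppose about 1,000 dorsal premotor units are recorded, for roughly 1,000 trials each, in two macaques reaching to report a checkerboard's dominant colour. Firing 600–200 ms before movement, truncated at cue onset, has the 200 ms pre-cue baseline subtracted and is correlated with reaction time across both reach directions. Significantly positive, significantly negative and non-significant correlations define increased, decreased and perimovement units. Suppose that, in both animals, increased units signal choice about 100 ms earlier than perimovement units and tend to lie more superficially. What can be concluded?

The index measures whether baseline-subtracted firing before movement rises or falls with reaction time, and about 1,000 trials per unit estimate this well. Could that simplification manufacture the findings? It may divide a continuum, but it pools reach directions and never uses depth, so it does not itself assign choice selectivity or position. An arbitrary sorting would blur depth differences, rather than produce the same trend in two animals.

Dorsal premotor units therefore differ functionally in a way that relates to depth. Taking the classes as operational labels, increased units carry choice information about 100 ms before perimovement units and are more common superficially, consistent with earlier decision-related activity in the upper layers.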